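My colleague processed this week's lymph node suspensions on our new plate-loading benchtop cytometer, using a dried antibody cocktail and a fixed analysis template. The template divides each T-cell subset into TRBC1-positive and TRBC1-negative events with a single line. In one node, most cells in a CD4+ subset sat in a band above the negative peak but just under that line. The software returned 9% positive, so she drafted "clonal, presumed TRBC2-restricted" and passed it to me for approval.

I would change the draft to "TRBC1-dim subset, possibly artefactual, indeterminate for clonality" and give its share of lymphocytes. The template counted a dim band as negative, and a slightly lower line would have made the same cells positive. Such bands are a frequent artefact when TRBC1 is used alone, even in benign specimens, and automation does not make them interpretable. Nor can a dim band identify the isoform of a real clone.

She should run another well containing both TRBC1 and TRBC2. After excluding γδ cells, she needs at least 200 events from a population defined by other antigens, such as CD4, CD5 and CD7. The background T-cells should form two distinct groups when the isoforms are plotted against each other.

She can then divide the TRBC2-positive count by the TRBC1-positive count. Anything above 5.7 or below 0.18 supports restriction, once we have checked those limits on the new instrument. If surface CD3 or TRBC is still weak, she should stain the cytoplasm, reporting aberrant loss if neither isoform appears. Until then, a clone is neither established nor excluded.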